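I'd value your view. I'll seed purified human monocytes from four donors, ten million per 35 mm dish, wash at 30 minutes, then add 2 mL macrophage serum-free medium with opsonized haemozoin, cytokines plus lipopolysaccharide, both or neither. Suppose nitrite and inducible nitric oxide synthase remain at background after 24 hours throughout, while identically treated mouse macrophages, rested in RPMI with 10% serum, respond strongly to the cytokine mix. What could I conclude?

I start with where this assay comes from. Inducing nitric oxide synthase with cytokines and lipopolysaccharide, then measuring nitrite, works so well because mouse macrophages switch that gene on readily. Human blood monocytes generally don't. Their NOS2 gene is regulated differently and responds poorly to these stimuli in culture, so a flat human result beside a strong mouse one is what I would expect. The mouse cells show that the stimulus mix and nitrite assay work, although I'd want the enzyme detection to recognise the human form and the cytokines to be active on human cells, since interferon gamma is species-specific.

Could the culture conditions be hiding a response? Ten million cells in that dish is roughly a million per square centimetre, which is crowded, and the mouse cells had both serum and a rest. But the wash removes unattached cells, the medium is designed for macrophages, and fresh monocytes respond readily to lipopolysaccharide in other ways. Limited arginine or oxygen might reduce nitrite, but would less easily explain the absence of the enzyme too. High density also helps any nitrite accumulate. These conditions would have to erase the whole response in all four donors, and since human monocytes usually stay negative when rested in serum as well, I think that is unlikely. Viability and TNF or IL-6 release after lipopolysaccharide alone would confirm that the cells were responsive.

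I would conclude that, under these conditions, human monocytes show no detectable inducible nitric oxide synthase or nitrite production within 24 hours in response to haemozoin, cytokines plus lipopolysaccharide, or both. That fits the established human–mouse difference, although this comparison also differs in cell maturity and culture. I couldn't say that haemozoin inhibits the pathway, because there was no response to inhibit, and I wouldn't extend the finding to tissue macrophages or monocytes from malaria patients.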